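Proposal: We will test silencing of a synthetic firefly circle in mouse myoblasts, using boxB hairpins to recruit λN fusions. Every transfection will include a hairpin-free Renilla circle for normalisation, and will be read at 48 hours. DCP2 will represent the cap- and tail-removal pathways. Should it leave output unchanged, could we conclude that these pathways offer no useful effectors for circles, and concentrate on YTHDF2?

Review: Uneven transfection is the usual objection to a null result, but the co-delivered Renilla circle takes care of well-to-well differences.

My concern is that one catalytic subunit is being asked to speak for whole pathways. That would be reasonable if a tethered protein acted only through its own reaction. Its effect probably depends also on which partners it can draw in, and members of a single complex can behave quite differently.

A null result with DCP2 would seem to confirm that a circle, having no ends, is immune to all these proteins. It would really tell you about one fusion. You might then abandon the strongest candidates in favour of a middling one.

With MS2 tethering, DCP2 doesn't repress plasmid reporters, yet its partner DCP1A can reduce synthetic-circle output by over 90%. So can the deadenylase CNOT7, which still represses when catalytically inactive. YTHDF2 reaches only about 40% on plasmid-derived circles, an approximate comparison. Whether this order holds with λN in myoblasts needs testing.

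Please add λN-DCP1A and λN-CNOT7, delivered as capped, tailed mRNAs, and compare every effector on the same RNase R-treated circle. Divide each firefly/Renilla ratio by that for a neutral λN fusion, and repeat with a target lacking boxB. Choose the effector with the greatest hairpin-dependent repression, and confine any negative conclusion to the proteins actually tested.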